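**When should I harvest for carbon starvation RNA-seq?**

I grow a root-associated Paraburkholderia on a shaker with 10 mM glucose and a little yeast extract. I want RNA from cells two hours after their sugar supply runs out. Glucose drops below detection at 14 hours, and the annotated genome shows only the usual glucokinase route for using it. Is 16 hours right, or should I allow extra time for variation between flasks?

You cannot choose the time from glucose alone, because at 16 hours you could be sequencing cells that are feeding on gluconate. Burkholderia and its relatives can oxidize glucose to this acid, leave it in the broth and use it once glucose is low. Most of the sugar carbon may still be available when your assay reads zero, even if no glucose dehydrogenase is annotated.

Run replicate pilot flasks first. Save uninoculated medium and cell-free samples from early growth through stationary phase, sampling closely around 14 hours. Assay glucose and gluconate enzymatically in each, and check for 2-ketogluconate. Add their molar concentrations and plot the total alongside growth. Start your two-hour clock when that total is exhausted, using the spread among flasks to judge how reproducible the time is.

The delay could be many hours, possibly more than a day, but the evidence covers too few strains and media to borrow a number. If the acids stay negligible throughout, your original timing stands. Before calling the cells carbon starved, also check whether amino acids from the yeast extract remain.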